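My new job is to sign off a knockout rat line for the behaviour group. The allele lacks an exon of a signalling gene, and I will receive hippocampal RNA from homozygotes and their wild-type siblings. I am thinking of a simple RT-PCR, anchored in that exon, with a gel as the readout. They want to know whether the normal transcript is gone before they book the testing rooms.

What would a band actually tell me? With a clean no-RT lane, it would show that some RNA fits my primers. In mouse Rap1a knockouts, that RNA comes from retrocopies, spliced messages that have settled elsewhere in the genome and are still transcribed. I don't know whether this rat gene has any, but looking costs little. Moving a primer onto a junction would be no defence, since copies have the junctions too.

So I will run the spliced mRNA against rat assemblies before choosing primers, pull out hits without the introns, and mark the bases that differ. I won't dismiss a hit because expression databases omit it.

An empty knockout lane with working positive controls will let me sign off directly. Any RT-dependent knockout band goes for sequencing with the sibling's product, after cloning if the peaks overlap. If it reads as the parent, I will hold the line and chase contamination, a wrong genotype or an incomplete deletion. If it reads only as a copy, I will tell them to book the rooms.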